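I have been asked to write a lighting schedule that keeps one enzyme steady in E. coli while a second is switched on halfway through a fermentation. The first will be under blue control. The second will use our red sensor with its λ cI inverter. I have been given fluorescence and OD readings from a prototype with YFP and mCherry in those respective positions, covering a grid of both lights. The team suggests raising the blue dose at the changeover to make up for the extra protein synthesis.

That correction could have the wrong sign. Before the changeover, the inverter is making plenty of cI, which can suppress the blue circuit even without a designed target there. Red light lowers cI, so the first enzyme might rise by itself. Extra blue would worsen the overshoot.

I will label every grid condition by expected cI level first. Then, at each inducing blue dose, I will divide background-corrected YFP per OD with red by the value without red. Above one points toward repressor-associated suppression, and below one toward burden. Near one, they could be canceling.

I also need the red sensor without its inverter. If YFP then ignores red, the inverter is implicated, though that control reverses the switch and can make severalfold less protein.

For the schedule, I will choose a separate blue dose for each phase that gives the same YFP level, then verify the transition with a time course. I cannot borrow an effect size, since the evidence covers one strain. The real enzymes may impose more burden, so they need rechecking.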